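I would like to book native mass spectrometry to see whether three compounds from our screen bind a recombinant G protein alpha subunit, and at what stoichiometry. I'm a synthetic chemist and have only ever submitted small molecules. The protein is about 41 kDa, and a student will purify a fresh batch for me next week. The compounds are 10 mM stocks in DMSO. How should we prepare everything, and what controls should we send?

The main job is getting the protein into a volatile buffer, since sodium, glycerol and detergents obscure small mass shifts. Confirm the facility's requirements and book for just after the purification.

1. Ask the student for about 100 µL at 20 to 50 µM, gel filtered and detergent-free.
2. On the day, exchange it into 200 mM ammonium acetate, pH about 7, through two successive spin desalting columns. Keep it on ice, with a reserve in storage buffer.
3. Mix 5 µM protein with each compound at 5, 20 and 50 µM for 15 to 30 minutes. Hold DMSO at 0.5% throughout, because it shifts charge states.
4. For controls, send protein with DMSO alone, an inactive analogue, a known binder if available, and an unrelated protein such as carbonic anhydrase to test with each compound.
5. Supply the exact construct sequence, including tags, plus compound masses and spare stocks.

G alpha normally purifies with GDP bound, so expect an extra 443 Da, possibly with magnesium. Avoid stripping it, as the empty protein is unstable.

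Specific binding should saturate at a defined stoichiometry, whereas a ladder of adducts that also appears on the control protein suggests nonspecific association. Hydrophobic binders can dissociate in the instrument, so check negatives by thermal shift or SPR.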